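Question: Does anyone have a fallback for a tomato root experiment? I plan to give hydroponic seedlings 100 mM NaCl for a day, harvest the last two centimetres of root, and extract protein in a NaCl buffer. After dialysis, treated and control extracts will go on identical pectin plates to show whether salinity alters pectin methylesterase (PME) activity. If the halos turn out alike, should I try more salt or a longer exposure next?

Best answer: Look first at where the treatment is when you take the reading. You apply it to the living tissue, then wash it away before the assay. Whenever an enzyme responds reversibly to the solution around it, putting all the samples in one solution erases the response, however strong it was.

Your extraction and dialysis do just that to the ions of the root wall. You could get a false negative, and harsher treatment might only add the effects of injury.

In Arabidopsis seedlings, salt leaves extractable PME about the same, yet boosts activity when added to the assay, so it probably acts on existing enzyme. For tomato this is only a suspicion, but you can test it. Extract in 500 mM KCl in place of NaCl, and divide at least three independent extracts among gels with a range of added NaCl, including zero and 100 mM. Count any sodium in the gel buffer too. Use 5 µg protein in equal volumes, with boiled extract on every gel type. Then probe wall pectin from treated and control roots with 2F4, an antibody to de-esterified pectin. If tomato behaves similarly, salted gels should give wider halos and salted roots a stronger signal.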